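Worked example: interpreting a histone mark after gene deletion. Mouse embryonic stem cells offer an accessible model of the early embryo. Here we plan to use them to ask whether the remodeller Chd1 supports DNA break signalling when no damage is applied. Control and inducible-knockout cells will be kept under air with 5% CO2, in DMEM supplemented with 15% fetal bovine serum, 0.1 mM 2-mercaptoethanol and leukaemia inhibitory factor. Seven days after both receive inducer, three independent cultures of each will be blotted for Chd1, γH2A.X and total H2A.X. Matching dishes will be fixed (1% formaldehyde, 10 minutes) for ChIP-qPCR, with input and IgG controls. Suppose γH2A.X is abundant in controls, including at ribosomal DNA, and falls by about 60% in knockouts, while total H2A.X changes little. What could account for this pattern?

The use of γH2A.X as a break marker was developed largely in irradiated somatic cells. It relies on a low resting signal and an intact kinase response, so that more signal means more breaks. Neither can be assumed here. Embryonic stem cells have a short G1, intense transcription and considerable replication stress, and normally carry abundant γH2A.X. Ribosomal DNA, being heavily transcribed, is a plausible site. The deletion may also alter the response itself.

Culture in air could add oxidative damage. To explain the result, however, it would have to generate most of the control signal, and that component would have to depend on Chd1. Both groups share the atmosphere, medium and inducer, and early embryos also show γH2A.X without applied damage. These standard conditions may shift the baseline, but they are unlikely to account for the pattern.

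A more substantial concern is that seven days without Chd1 could reduce transcription, slow replication or permit differentiation. Loss of strongly marked cells alone would require their share to fall by more than half, which is unlikely with leukaemia inhibitory factor maintaining self-renewal. Reduced transcription is more credible, since Chd1 supports transcriptional output, including ribosomal RNA. It could lower the number of endogenous lesions without any signalling defect.

The likeliest reading is that Chd1 helps sustain the naturally high H2A.X phosphorylation of these cells, since loss of the histone itself is excluded. This fits a role in signalling endogenous breaks, perhaps through kinase recruitment or chromatin access, but it does not show that knockouts have less damage. A direct break measurement, such as a neutral comet assay or end labelling at ribosomal DNA, would separate the explanations. Unchanged or increased breaks would indicate impaired signalling, whereas proportionately fewer breaks would indicate less damage to signal.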